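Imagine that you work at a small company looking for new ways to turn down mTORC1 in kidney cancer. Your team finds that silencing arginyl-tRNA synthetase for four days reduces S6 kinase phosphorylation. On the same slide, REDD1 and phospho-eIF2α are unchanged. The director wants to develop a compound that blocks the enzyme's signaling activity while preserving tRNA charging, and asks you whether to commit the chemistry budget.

That program requires two separable activities, and your slide hasn't shown them. Those cells might be making protein at a third of the normal rate. How could the blots miss that? We don't know exactly, but eIF2α is only one brake on translation, and REDD1 is like water in a bath: the level can hold if tap and drain both slow. We also don't know how widespread the problem is, so test your own cells.

On day four, give them two hours of radiolabeled methionine and cysteine in full medium. Precipitate with acid and count per cell. Subtract the background from cycloheximide-blocked wells, then divide by the similarly corrected non-targeting control.

If the number is low, ask what an equally deep, equally long slowdown does by itself. Bracket it with cycloheximide for four days, changing drug and medium daily, and confirm with lactimidomycin. Does the phosphorylated fraction of S6 kinase drop? Then there may be no separate activity to target. If it doesn't, keep investigating, but remember that selective loss of a regulator could still sink the program.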